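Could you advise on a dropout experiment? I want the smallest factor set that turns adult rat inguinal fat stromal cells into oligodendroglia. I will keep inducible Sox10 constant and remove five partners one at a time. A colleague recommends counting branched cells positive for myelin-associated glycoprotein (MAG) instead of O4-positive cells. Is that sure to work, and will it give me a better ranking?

Yes, that count works for separating Sox10 alone from the Sox10, Olig2 and Zfp536 combination in your cells. Whether it ranks cocktails better than O4 is unknown. Use it because Sox10 alone already produces proliferating O4-positive cells without full conversion, so O4 could persist after you remove a necessary partner.

Add vector-only and Sox10-only wells, maintain doxycycline, and hold off scoring for at least three to four weeks. Colonies are easier to see at six. Retain each factor whose removal drops the number of small, branched, MAG-positive cells towards the Sox10-only level.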